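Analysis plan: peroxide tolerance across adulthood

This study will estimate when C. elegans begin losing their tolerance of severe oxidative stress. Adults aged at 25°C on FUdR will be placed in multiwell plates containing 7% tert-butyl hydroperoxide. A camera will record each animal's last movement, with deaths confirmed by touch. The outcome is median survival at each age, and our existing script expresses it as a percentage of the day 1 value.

We will replace that reference with the observed peak, sampling days 1, 3, 5, 8, 10, 12 and 15. Subsequent decline will equal 1 − (median / peak median). Resistance to severe peroxide can climb until about day 10, even with impaired feeding, so dividing by day 1 could conceal a later loss of real defenses. Parallel heat and juglone assays will each get their own reference, since juglone resistance can peak near day 3. Because early trends differ among laboratories, a pilot will check whether and when our curve rises.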